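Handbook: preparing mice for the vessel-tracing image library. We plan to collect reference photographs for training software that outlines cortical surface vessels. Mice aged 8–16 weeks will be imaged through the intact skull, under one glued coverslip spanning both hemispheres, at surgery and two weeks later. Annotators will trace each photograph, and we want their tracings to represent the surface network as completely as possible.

Annotators will label anything the glue hides as vessel-free tissue. A single wet layer of cyanoacrylate or Metabond-like methacrylate under glass creates permanent blind patches, so those errors would enter the library.

1. Use NOA61 optical adhesive, because it leaves fewer patches and shows more vessels. Its on-demand cure is only a possible explanation, and thin conventional coats might equal it.
2. Check the benefit locally, since labs disagree. Make about three windows per method on fresh surplus cadavers and score obscured area blind after an hour. Ignore differences within the spread.
3. Put a little adhesive centrally on clean, dry bone. No chemical pretreatment is needed.
4. Remove bubbles, lower a 10 mm coverslip (0.13–0.16 mm thick), and fill from the edges to close gaps.
5. Take most care removing leftover bubbles under magnification, because curing preserves them.
6. Shield the eyes and cure at 310–330 nm for two to five minutes. Stop once solid to limit heat.
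7. Inspect the first live windows weekly, as cadavers may mislead. Stay with NOA61 unless our usual method proves clearer.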